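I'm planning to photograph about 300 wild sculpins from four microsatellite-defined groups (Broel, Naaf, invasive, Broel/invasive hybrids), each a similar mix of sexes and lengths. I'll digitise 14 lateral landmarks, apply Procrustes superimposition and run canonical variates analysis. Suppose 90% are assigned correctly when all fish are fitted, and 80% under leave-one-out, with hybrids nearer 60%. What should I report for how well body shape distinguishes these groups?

Your classifier responds to any consistent difference in landmark positions once location, orientation and scale are removed. Growth and sex can both contribute, because Procrustes scaling leaves allometry in place. To explain 80% assignment, though, the groups would need to differ substantially in length or sex composition, and yours are matched. These factors will mostly add scatter within groups.

Bending or rolling a fish for its photograph also moves landmarks. That would mislead you only if posture or preservation tracked group, and nothing you describe suggests it does. With consistent handling, it should slightly hide real differences.

If shape carried no information, leave-one-out success would be about 25% for four similarly sized groups. The all-fish fit would still look better than chance, because 24 shape variables let the axes capture quirks of the fish being classified. That same optimism explains your drop from 90% to 80%, but it cannot explain a held-out result so far above chance.

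Report that body shape assigned about 80% of fish to their microsatellite group under leave-one-out cross-validation, and about 60% of hybrids. Include the confusion matrix, group sizes and the chance rate for those sizes, and mention 90% only as the fit to the training data. Shape distinguishes these groups well but imperfectly, with hybrids least distinct, as you would expect if they overlap their parents. Since these are wild fish, the result doesn't say how much of the difference is inherited and how much reflects habitat.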